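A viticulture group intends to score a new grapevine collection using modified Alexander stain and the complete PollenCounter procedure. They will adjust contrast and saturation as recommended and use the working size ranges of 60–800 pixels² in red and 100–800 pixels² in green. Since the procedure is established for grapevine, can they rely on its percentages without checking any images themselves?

They need their own check, as the arithmetic shows. Red counts all N grains, provided its minimum keeps the aborted ones. Green should count the V viable grains, but it loses any that fall below its minimum, L, and gains any small fuchsin-stained blobs that pass, B. Those blobs do not register in red. Reported viability is therefore (V − L + B)/N, with an error of (B − L)/N.

A low green minimum risks increasing B, and a high one risks increasing L. Pixel areas depend on the optics, and even where these settings work, viable grains can be just 100 pixels², leaving no margin. Blob abundance also differs among cultivars. The whole package agrees closely with hand counts in many cultivars, but that does not guarantee agreement in blob-rich samples.

They should therefore measure grains and blobs, set red to retain aborted grains, and set green just below the smallest viable grain. Next they should run a few images per genotype, including the most blob-rich, with equal and separate minima, inspecting the losses and comparing both with hand counts. They should lower a cutoff that removes viable grains, hand-count samples where blobs still pass, and automate those that agree.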